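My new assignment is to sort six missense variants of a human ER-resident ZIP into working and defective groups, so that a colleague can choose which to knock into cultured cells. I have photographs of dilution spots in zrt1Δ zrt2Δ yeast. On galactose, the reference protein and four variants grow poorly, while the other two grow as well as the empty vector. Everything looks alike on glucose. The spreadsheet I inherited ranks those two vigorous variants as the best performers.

Before I rank anything, I need to know why the reference protein slows growth. An ER ZIP empties zinc into the cytosol, and that can apparently be harmful even when uptake is crippled. If so, the two vigorous variants may be the broken ones, and the spreadsheet is upside down. For now, every label is unresolved.

First, I will spot matched dilutions of the reference, variants and vector on galactose with and without 20 µM TPEN, reducing the dose if the vector suffers. I want a chelator that gets inside cells, which rules out EDTA.

Second, and most important, I will ask whether the reference strain itself improves. A smaller gap caused by a weakened vector counts for nothing. Real improvement points to surplus cytosolic zinc, because withdrawing zinc should not cure protein overload or ER depletion. Only then can I provisionally treat TPEN-reversible inhibition as activity in each variant.

Third, if plates allow, I will include 3 mM ZnCl₂, since milder doses may miss sensitivity. Poorer growth would corroborate the rescue, but alone it could be two separate insults. Better growth would suggest ER depletion. With no response to either treatment, I cannot classify transport from these spots.

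Fourth, I will check induced cultures against the vector. Active proteins should lower ZRT1 promoter-luciferase output, indicating more cytosolic zinc. They should also lower alkaline phosphatase activity, read as p-nitrophenyl phosphate hydrolysis at 405 nm from equal lysate protein. That suggests less secretory zinc without proving that the loss restricts growth.

Finally, I will check abundance and localization, since an absent or misplaced variant could also resemble the vector.

I will describe rescued constructs as consistent with zinc transport into the cytosol. This logic comes from indirect evidence on a single ZIP, and TPEN is not zinc-specific, so I want zinc add-back and a known transport-dead control before anyone orders knock-ins.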